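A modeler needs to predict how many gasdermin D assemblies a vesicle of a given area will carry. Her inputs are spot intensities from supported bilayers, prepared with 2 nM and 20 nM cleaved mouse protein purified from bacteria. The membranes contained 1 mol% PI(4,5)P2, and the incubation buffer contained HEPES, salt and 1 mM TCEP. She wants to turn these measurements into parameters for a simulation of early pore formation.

The usual calculation divides the protein supplied by the mean oligomer size, which wrongly assumes that all of it stays on the membrane. Let N molecules meet membrane area A, with a fraction f retained in assemblies of mean size m. Assembly density is then d = fN/(mA), and a vesicle of area a carries d × a assemblies on average.

Brightness supplies m but cannot supply f, because uninserted protein washes away. At nanomolar gasdermin D, 1 mM TCEP, DTT or 2-mercaptoethanol can sharply reduce f, so these parameters could build a buffer effect into the simulation.

She should therefore exchange the protein and caspase into reductant-free saline and measure d directly, correcting for dilution and invisible assemblies. The effect is not consistent across laboratories, so she should run a TCEP sample alongside at both concentrations. Only then should she obtain m from Gaussians at multiples of monomer brightness, allowing for dark tags.

Nor should she assume free cysteines that need protection. Bacterial protein can be S-acylated, which thiol capture with and without hydroxylamine will test.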